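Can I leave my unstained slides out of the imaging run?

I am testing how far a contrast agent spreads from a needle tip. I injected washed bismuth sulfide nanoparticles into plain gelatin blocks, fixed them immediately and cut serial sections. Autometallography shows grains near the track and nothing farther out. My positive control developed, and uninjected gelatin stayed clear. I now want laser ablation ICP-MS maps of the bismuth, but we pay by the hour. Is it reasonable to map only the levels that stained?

Most people would use the stain to pick the levels and map those, and for your blocks that is the right choice.

The shortcut fails when a specimen can hold metal in a form the developer does not respond to. Human autopsy brain is an example, since it may contain organic metal compounds that give no grains yet still register by ablation. There you would map the negatives too.

Your bismuth, however, went in as washed sulfide particles, which is just the sort of deposit autometallography develops. Plain gelatin fixed straight away has no metabolism to turn it into something else. The stain's greater sensitivity therefore counts in full, and a level without grains should give a blank map.

Take the section next to each stained level and map bismuth-209 across the grain field, with a margin of clear gelatin. Set your threshold from the uninjected block and disregard signal along cut edges. Report the outer levels as having no particles detected by staining. If the faintest fringe maps blank, it probably falls below the ablation limit.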